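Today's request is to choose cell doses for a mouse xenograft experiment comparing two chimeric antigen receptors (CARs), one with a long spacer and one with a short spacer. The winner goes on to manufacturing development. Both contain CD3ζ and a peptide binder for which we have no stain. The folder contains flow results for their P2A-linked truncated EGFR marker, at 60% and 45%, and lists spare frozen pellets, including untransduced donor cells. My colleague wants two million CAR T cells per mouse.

Dividing two million by each marker fraction is easy, but that gives me doses of EGFR-positive cells. Nothing in this folder measures the CAR. One vector could yield plenty of marker and hardly any receptor, and then we would spend the mice and reject a spacer without having tested it. I cannot put odds on that, but the pellets let me check.

Before releasing doses, I will run equal amounts of reduced lysate and immunoblot for the CD3ζ cytoplasmic domain, which both receptors share. The untransduced lane will help me distinguish the heavier CAR from the endogenous band at roughly 16 kDa. I will scale unsaturated CAR signals to the loading control and then to the marker fraction. There is no established pass mark, and this will not show surface localization.

If expression looks alike, I will bring both products to 45% with untransduced cells and give about 4.4 million total cells per mouse. If one receptor is nearly missing, the animal work waits. We would sequence that construct, try it without EGFR, and verify both designs in a shared format before dosing.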